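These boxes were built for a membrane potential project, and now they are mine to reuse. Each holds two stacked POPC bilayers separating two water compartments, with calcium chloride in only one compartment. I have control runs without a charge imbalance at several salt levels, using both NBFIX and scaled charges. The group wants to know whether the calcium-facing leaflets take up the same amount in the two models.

Having two bilayers changes my bookkeeping, but water still mixes with the headgroups at each surface. A calcium peak along the stack therefore combines ions gripping lipids with ions surrounded by water. NBFIX shifts the balance toward the latter, so matching peaks could hide much weaker binding.

I'll call an ion bound when its nearest phosphate or carbonyl oxygen, across periodic boundaries, is closer than 0.325 nm. This scores each ion only once. I'll check the threshold against the first radial distribution minimum for both force fields and nudge it to see that the totals hold.

Ordinarily I would divide the average by the lipids in both leaflets of one bilayer. Here the equivalent is the two leaflets lining the salty compartment. The bulk concentration must come from the centre of that same compartment, as 55.5 M times calcium ions per water molecule. Including the other compartment would falsely dilute it.

Then I can compare curves of bound calcium per exposed lipid against concentration, provided the trajectories show repeated binding and release.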